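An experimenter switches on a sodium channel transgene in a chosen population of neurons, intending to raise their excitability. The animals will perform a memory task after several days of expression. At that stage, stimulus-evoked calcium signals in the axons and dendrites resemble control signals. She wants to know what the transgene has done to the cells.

**1. Do these signals establish that firing is intact?**

No. Over days, calcium in neuronal processes can recover despite near-total spike loss. The evidence comes from one channel in one cell class, so each preparation needs checking.

**2. Which measurement settles it?**

She should record in somatic current clamp at the task's time point and plot fast spikes against injected current, omitting plateaus. Exceeding identically treated, channel-free controls indicates excitation, and falling short indicates suppression.

**3. What if recording is impossible?**

She should average calcium responses across every cell body, without excluding non-responders.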